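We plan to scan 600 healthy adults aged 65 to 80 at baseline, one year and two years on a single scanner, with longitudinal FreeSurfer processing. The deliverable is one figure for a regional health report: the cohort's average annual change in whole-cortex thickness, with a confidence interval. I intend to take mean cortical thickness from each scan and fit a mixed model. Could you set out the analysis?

Your approach suits the job. Mean thickness over two years disappoints when the goal is to tell which people are thinning faster than others. Individual slopes are then mostly noise, and averaging across the cortex leaves them little more reliable than those of a typical region.

Your deliverable, however, is the cohort's average rate for the whole cortex. Mean thickness is the very quantity requested, and the precision of a group average improves with the number of participants. You could estimate it well even if everyone thinned at exactly the same rate, in which case the reliability of individual differences would be zero. Proceed as follows.

1. Keep the acquisition protocol fixed and maintain routine scanner quality checks, so that visits are comparable.

2. Run every participant through the longitudinal stream. Inspect the images and surfaces, applying exclusion rules written before anyone sees the rates of change.

3. Calculate whole-cortex mean thickness at each visit, combining the hemispheres in the same way throughout, for example by weighting them by surface area.

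4. Code time as actual years since each person's first scan, because appointments rarely fall on their anniversaries.

5. Fit a linear mixed model with time, centered baseline age and sex as fixed effects, and a random intercept and slope for each participant. If the slope variance is estimated at zero, simplify to random intercepts. Keep people who missed a visit in the model.

6. Examine the residuals, and tabulate how many participants contributed at each visit.

7. Take the time coefficient as the average change in millimeters per year. For a percentage, divide it by mean baseline thickness and multiply by 100.

Keep the two-year schedule, and put that coefficient and its 95% confidence interval in the report.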